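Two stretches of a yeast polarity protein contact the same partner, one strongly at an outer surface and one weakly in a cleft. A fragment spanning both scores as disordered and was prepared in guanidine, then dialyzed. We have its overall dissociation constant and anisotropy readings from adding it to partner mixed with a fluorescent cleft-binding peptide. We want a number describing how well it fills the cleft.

Overall binding counts every attached fragment, including those held only by the strong stretch. Probe displacement counts those in the cleft, so we start there.

If brightness is unchanged by binding, anisotropy r is a weighted average of free and bound values. With total probe L, bound probe is therefore B = L × (r − r_free)/(r_bound − r_free).

The probe's separately measured dissociation constant obeys Kd = R × (L − B)/B, so partner with an empty cleft is R = Kd × B/(L − B).

Conserving total partner P leaves X = P − B − R occupied by fragment. For total fragment C, the competition constant is Kc = R × (C − X)/X.

If nearly every attached fragment fills the cleft, Kc approaches the overall dissociation constant. If few do, Kc is much larger.

That fraction may depend on local structure that guanidine destroys and dialysis fails to rebuild. Therefore, purify the fragment cold without denaturant, repeat both measurements and report the native Kc. Support for this mechanism is sparse, so compare the two batches before blaming guanidine.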